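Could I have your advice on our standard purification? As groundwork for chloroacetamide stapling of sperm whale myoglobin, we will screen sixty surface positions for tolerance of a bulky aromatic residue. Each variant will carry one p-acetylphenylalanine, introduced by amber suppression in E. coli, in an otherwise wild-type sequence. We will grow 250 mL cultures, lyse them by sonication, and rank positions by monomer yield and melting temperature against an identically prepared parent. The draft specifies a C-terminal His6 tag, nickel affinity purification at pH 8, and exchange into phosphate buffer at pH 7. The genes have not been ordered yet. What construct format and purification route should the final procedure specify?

The amber codon also remains a stop signal, so our cultures will make truncated chains alongside full-length myoglobin. With His6 at the C-terminus, those fragments lack the tag and should wash through, including nearly complete ones that would be hard to separate by size. Suppression efficiency will vary with position and contribute to yield, but no purification format changes that, and melting temperature gives us a separate view of tolerance.

The tag can bind metals and shift stability slightly, but the parent carries it too. Its histidines are also weak nucleophiles, which might make us wonder about chloroacetamide. There is no chloroacetamide in this screen, though, so cleaving sixty proteins would add variable losses to our yield measurement for no present benefit. The ketone of p-acetylphenylalanine reacts usefully with hydrazides and aminooxy compounds, neither of which we are adding. Any imine formed with a lysine or buffer amine should be slight and reversible.

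Imidazole does more than elute, since it can coordinate ferric haem. That binding is weak and reversible, and the planned exchange into phosphate removes it. Trace nickel could encourage thiol oxidation, but sperm whale myoglobin has no cysteine to form disulfide dimers. Both pH values suit the protein, and phosphate holds its pH well during heating.

The host supplies the haem, and apoprotein melts well below holoprotein, so loading could influence our ranking. However, these are surface substitutions grown under identical conditions, and suppression generally lowers expression, easing the demand for haem. A substitution that itself causes haem loss is showing the intolerance we want to detect. Sonication brings some heat, but ordinary chilled lysis is well within this protein's stability, and 250 mL should normally provide enough for a melt.

Let's order the genes with the C-terminal His6 tag and retain nickel affinity purification at pH 8, followed by exchange into phosphate at pH 7, treating the parent identically. I have little doubt that this standard route suits the screen.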